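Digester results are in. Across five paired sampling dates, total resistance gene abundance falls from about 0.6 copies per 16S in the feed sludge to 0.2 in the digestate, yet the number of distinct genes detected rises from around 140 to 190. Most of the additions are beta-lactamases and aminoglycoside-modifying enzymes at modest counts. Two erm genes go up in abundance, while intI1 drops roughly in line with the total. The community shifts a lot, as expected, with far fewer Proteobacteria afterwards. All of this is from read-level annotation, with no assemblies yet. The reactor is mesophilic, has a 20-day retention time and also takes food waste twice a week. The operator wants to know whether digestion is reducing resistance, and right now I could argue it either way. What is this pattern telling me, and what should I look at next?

Digestion is probably reducing the relative abundance of resistance genes, by about two thirds, largely through loss of Proteobacteria. The intI1 decline fits that. Increases in erm genes are common in mesophilic digesters, where their Firmicutes and Bacteroidetes hosts thrive.

The higher gene count is weaker evidence. I'd check these explanations in order:

- Rare genes may be easier to detect in the digestate libraries. Subsample each pair to equal depth and recount.
- Reads from anaerobes may be matching distant homologues or scattering across alleles. CARD can also list partial copies of one allele under separate names, so one gene gets counted several times. Collapse hits into families and require about 90% identity and 80% coverage of the full-length gene. If the gap closes, the additions are poorly supported.
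- Food waste may be importing genes, while also diluting the sludge. Sequence several batches and look for the additions.

Next, measure absolute loads, because copies per 16S shift with biomass and community composition. Run qPCR for 16S, intI1, sul1 and both erm genes on sludge, food waste and digestate, then use flows to calculate copies entering and leaving daily. Average across dates, since same-day pairs ignore the retention time. If convincing additions remain, co-assemble the digestate to confirm their identity and check for mobile elements.

For now, tell the operator that resistance genes are less abundant relative to bacteria after digestion, two macrolide resistance genes increase, and a reduction in total discharge still needs confirming.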